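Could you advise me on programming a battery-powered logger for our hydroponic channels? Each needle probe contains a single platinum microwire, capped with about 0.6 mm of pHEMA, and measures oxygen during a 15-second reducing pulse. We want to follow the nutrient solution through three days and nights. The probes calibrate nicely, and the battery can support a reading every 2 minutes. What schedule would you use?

Let the total number of pulses set your schedule. Platinum under thick pHEMA can read progressively higher when pulsed often, despite pauses that replenish oxygen. At 2-minute spacing, the false gain could exceed half the signal within a day.

Provisionally assume 0.1% per pulse. A 5% tolerance then permits 50 pulses, or about one every 90 minutes over three days.

Your probes need their own figure. Run three on that schedule and three hourly for 72 hours, in protein-free buffer at steady oxygen and temperature. Divide percentage gain by pulse count, and revise your allowance accordingly.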